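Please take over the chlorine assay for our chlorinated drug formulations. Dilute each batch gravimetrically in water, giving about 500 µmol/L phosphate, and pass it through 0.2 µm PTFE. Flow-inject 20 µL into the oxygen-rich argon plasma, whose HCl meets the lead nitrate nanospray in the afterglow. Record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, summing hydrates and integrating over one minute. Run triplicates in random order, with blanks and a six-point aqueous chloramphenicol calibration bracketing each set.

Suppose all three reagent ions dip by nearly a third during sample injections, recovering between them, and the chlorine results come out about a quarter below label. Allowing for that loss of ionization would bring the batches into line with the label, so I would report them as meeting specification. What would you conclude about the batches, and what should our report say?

Chlorine has to pass the filter, become HCl in the plasma, and react with a lead ion before we count it as PbCl⁺. A shortfall at any stage looks like a weak batch. Drift is an unlikely cause, given the bracketing and recovery between injections, and summing hydrates covers shifts in hydration. PTFE should pass a dissolved, water-soluble drug, although undissolved material would stay behind.

The samples also bring phosphate, which the chloramphenicol standards lack. In the plasma it can form phosphorus oxyacids that compete for lead ions, plausibly explaining why all three reagent ions dip together. Suppression is therefore a reasonable suspicion, but does PbCl⁺ fall by the same fraction?

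We cannot assume so. The reagent signals show what remains after reaction, while PbCl⁺ depends on what was available where HCl reacted, and on whether the product survived. If much of the depletion occurs after chlorine capture, or HCl competes effectively, the chlorine response might barely change, and the batches could truly be low. Alternatively, phosphorus species could consume PbCl⁺ itself, or sodium counterions, if present, could divert chlorine into salt. The reagent dip measures neither loss. Even proportional correction gives roughly 0.75 divided by 0.68, or 110 percent of label, so the apparent agreement is loose. Using the label to justify the correction would also assume the answer we are testing.

I would conclude that the batches are unresolved, and I am confident that passing them now risks accepting underdosed product. The report should give the uncorrected results, about a quarter below label, describe the suspected interference, and state that compliance is not established. I would make one addition: standard additions of the reference drug to each diluted batch before filtration, keeping phosphate constant and staying within the linear range. A slope about a quarter below the aqueous calibration would support an analytical loss, whereas an unchanged slope would point toward a real shortfall. We then judge each batch against specification using its standard-addition result.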